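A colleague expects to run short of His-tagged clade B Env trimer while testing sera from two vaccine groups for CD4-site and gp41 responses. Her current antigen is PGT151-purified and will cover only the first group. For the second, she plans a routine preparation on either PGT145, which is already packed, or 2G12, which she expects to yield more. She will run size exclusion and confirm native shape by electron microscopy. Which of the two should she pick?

Neither choice supports the comparison as planned. Env trimers from different antibody columns can bind differently at sites remote from the column's epitope while appearing equally native. A difference between her vaccine groups could therefore come from the test antigen.

What matters most is that both groups are tested against trimer from the same column. She can make more on PGT151, or change columns and assay all the sera on the new material.

A change calls for a pilot. She should share one small harvest among PGT151 and the two candidates, holding elution and size exclusion constant. In a replicated tag-capture ELISA with equal loading, she should titrate VRC01 for the CD4 site, 3BC315 for gp41 and all three column antibodies. Patterns from other strains can't be assumed for hers. A second harvest and surface plasmon resonance should confirm any differences.

If binding agrees, she should pick on yield and cost. If it doesn't, she should pick the column that best retains her two sites, and make enough for both groups.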